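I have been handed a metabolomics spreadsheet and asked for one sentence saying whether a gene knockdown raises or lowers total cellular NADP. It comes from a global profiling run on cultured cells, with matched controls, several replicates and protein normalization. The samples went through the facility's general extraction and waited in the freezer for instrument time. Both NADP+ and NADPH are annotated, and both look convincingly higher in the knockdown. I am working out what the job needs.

I need to remeasure fresh cells under conditions that preserve both cofactors before I write that sentence. The knockdown could alter degradation or ion suppression in the extract, and replicates would simply repeat the bias. How often this flips the sign is unknown, so I must check here. Recalibrating the frozen leftovers cannot restore lost material.

While five wells per group and their protein partners grow, I'll see whether precursors and pentose phosphate metabolites fit an increase. A mismatch would warn me, though a match would prove little.

At harvest I'll aspirate, instantly add chilled 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid, and allow three minutes on ice. Then I'll protect NADPH by neutralizing each 100 µL with 9 µL of 15% ammonium bicarbonate. A cold spin and targeted LC-MS follow that day, with separate fresh curves and ideally labeled standards.

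I'll also spike each form into the solvent for extra wells, checking for conversion and for recovery differences between groups anywhere near the effect's size. My sentence will rest on validated (NADP+ + NADPH) moles per protein, with a confidence interval and a note if the spreadsheet disagrees.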